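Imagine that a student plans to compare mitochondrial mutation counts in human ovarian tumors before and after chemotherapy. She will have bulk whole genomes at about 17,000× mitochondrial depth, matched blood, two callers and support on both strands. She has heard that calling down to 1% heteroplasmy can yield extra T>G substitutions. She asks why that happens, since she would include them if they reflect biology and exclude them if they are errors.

**1. What causes the extra T>G calls?**

Their origin has not been shown. They may be technical artifacts. They could also be real mutations from a separate process, although that is unlikely given the known mitochondrial spectrum, which is mostly heavy-strand C>T and light-strand T>C, reversed in the control region.

**2. Can her depth and filters settle whether they are real?**

No. A 1% call would have about 170 supporting reads, but the excess can pass such coverage and all her filters. To interpret low-level mutations as effects of treatment, she would first need to validate them in independent, error-corrected libraries.

**3. Which threshold should she choose?**

She should choose 5% at both time points, treating counts at 1–5% as possibly inflated. Going lower would require matching strand-specific spectra at 1–5% and above 5%, with the control region plotted apart, and then confirmation of key calls in an independent library. Without that match, she should compare the paired counts above 5% and state her conclusion for that range.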